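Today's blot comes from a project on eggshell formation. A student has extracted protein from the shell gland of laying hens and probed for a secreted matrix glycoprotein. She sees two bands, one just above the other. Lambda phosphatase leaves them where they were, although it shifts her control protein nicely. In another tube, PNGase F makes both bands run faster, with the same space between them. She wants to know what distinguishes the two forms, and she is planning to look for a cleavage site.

Before she does, she needs to give the phosphatase a turn on the deglycosylated protein. A doublet can withstand each enzyme separately and still become one band when it gets both.

Why would that be? Perhaps the glycans hide a small change in mobility. Perhaps they, or the protein's fold, keep the enzyme away from the phosphate. We don't know, and notice that her control rules out neither. It tells her only that the enzyme works.

So divide one extract into four tubes: mock, phosphatase, PNGase F, and both. Include protease inhibitors and leave out phosphatase inhibitors. Denature in SDS, add nonionic detergent so that the SDS won't disable the enzymes, and digest with PNGase F. Then add the phosphatase with its cofactor, which for lambda is manganese. Every tube gets identical buffers and incubations. If you also culture the cells, treat their conditioned medium the same way.

Load the four side by side on a gel that resolves the smaller, stripped forms. Now, here is the part to write down. Compare PNGase F alone with both enzymes, and watch the gap.

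Had PNGase F closed it alone, you would blame N-glycans. If closing it takes phosphatase, with or without PNGase F, phosphorylation is the likely cause. If it survives a complete double digest, cleavage, O-glycosylation and alternative initiation move up your list, though resistant phosphate remains possible. Where there are several pairs, judge each separately.

Be careful, because destroying one form also leaves one band. A real merger keeps roughly the summed signal, and phosphatase inhibitors prevent it. You can confirm it by mass spectrometry or a Phos-tag gel of deglycosylated material.

The evidence for this false negative is slim, and I can't tell you how often it affects native proteins. Those four lanes will let her check her own.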